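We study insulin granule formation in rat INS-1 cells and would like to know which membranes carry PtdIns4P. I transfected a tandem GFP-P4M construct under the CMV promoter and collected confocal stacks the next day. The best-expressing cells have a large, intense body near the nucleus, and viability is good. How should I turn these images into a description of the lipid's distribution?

A quick segmentation would count that body as a native pool, although your reporter may have enlarged or created it. In Toxoplasma, heavily expressed P4M can cluster vesicles of secretory cargo without harming growth, probably by withholding PtdIns4P from its usual partners. A tandem construct should increase that risk. This does not establish what happens in INS-1 cells, so test it directly.

Set up untransfected cells, your construct, single P4M, non-binding P4M K568A and a weak binder such as GOLPH3. Stain for proinsulin, insulin and the trans-Golgi marker TGN38. Score cargo patterns with GFP hidden, in at least 50 cells per group in each of three replicates. Proinsulin normally concentrates near the Golgi, so what counts is a departure from the untransfected pattern.

Sort the cells into bins of total GFP fluorescence. If cargo becomes abnormally bunched as brightness rises, while the mutant leaves it alone, the probe is disturbing traffic. Describe PtdIns4P only from bins with normal cargo and TGN38 staining, and hold GOLPH3 to the same standard.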